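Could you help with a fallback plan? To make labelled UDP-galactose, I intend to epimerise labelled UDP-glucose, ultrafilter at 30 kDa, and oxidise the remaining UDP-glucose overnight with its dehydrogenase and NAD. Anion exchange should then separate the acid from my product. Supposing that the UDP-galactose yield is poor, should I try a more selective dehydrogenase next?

Before shopping, consider that your scheme needs the first reaction to stay stopped all night. A process that is only mostly stopped goes on contributing, and something else gets blamed. In movement research, people told to quit aiming deliberately probably still aim a little, which is then mistaken for unconscious learning.

In your tube, surviving epimerase would turn UDP-galactose back into UDP-glucose as fast as it could replace what was oxidised. Even a perfectly selective dehydrogenase would consume your product, and replacing it would waste more label.

Ultrafiltration can probably leave enough epimerase for this, though nobody should assume how much. Spike some filtrate with fresh UDP-glucose, omit the dehydrogenase, and look overnight for extra UDP-galactose. If it forms, remove the epimerase differently, check sugar recovery and retest. Also identify what the oxidation makes. UDP-glucuronic acid alone, in excess of the UDP-glucose initially in the filtrate, would indicate replenishment. Blame the dehydrogenase only if it oxidises UDP-galactose in a reaction shown to lack epimerase activity.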